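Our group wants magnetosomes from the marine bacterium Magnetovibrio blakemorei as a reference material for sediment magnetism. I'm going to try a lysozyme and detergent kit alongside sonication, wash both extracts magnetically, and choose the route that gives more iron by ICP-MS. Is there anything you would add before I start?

Picking the bigger number could reward iron that never left the bacteria. With frozen, stationary-phase Magnetospirillum gryphiswaldense MSR-1 and one enzymatic reagent, whole cells persist through purification and iron reads higher. For your organism and kit, look for them directly.

Disperse both extracts and tally cells under phase contrast with DNA staining, confirming accuracy with a counted spike. Multiply by your culture's iron per cell. Trust the iron ranking if that amount explains little of the gap and no clumps could hide cells. Otherwise, prepare your reference material mechanically.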